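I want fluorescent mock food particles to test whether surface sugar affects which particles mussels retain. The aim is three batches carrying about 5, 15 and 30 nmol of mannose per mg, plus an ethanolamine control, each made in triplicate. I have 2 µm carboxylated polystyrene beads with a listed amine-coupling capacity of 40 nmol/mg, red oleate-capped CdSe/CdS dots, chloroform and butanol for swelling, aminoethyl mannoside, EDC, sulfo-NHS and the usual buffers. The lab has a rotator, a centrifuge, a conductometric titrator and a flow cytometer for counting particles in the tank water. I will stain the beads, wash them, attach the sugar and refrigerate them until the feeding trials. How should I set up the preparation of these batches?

Staining first makes sense, since it keeps the sugar out of the solvent, but the listed 40 nmol/mg describes beads that have never been swollen. Chloroform lets the polystyrene chains move, so some carboxyls may end up buried or covered by dots and oleate. My top target needs three quarters of the original capacity. I can't predict the loss, but if it were half, my 15 and 30 batches could come out nearly alike, and equal retention would look like a saturating response in the mussels.

Titrating the stained beads seems the obvious check, yet adsorbed oleic acid also titrates as carboxyl and could make a damaged surface look intact. Nor would a fall in acid groups after coupling prove that mannose had attached, because ethanolamine and EDC side products consume them too. I need to measure the sugar itself.

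Charge could also pass for sugar recognition if the low-mannose beads keep more free carboxyls. An ordinary ethanolamine quench may not even this out, since many active esters will have hydrolysed by then. Cadmium and brightness worry me less, as the dots should stay trapped once the polymer contracts, and a common stained stock makes both similar across batches.

I'll stain one stock in chloroform and butanol, then wash through alcohol into MES at pH 6. Before committing it, I'll couple small portions across a range of mannoside concentrations, wash thoroughly, release the bound sugar with acid and assay it with phenol and sulfuric acid against stained ethanolamine beads. That curve will set the feeds for my triplicate EDC/sulfo-NHS couplings, and if it levels off below 30 nmol/mg, I'll space three loadings under the real ceiling. Every batch, control included, will then get fresh activation and excess ethanolamine before its final wash and refrigeration.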